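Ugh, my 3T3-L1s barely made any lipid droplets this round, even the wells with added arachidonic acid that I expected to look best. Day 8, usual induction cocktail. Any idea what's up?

The arachidonic acid probably worked against you, since it can inhibit 3T3-L1 differentiation through prostaglandins such as PGF2α. But your other wells failed too, so I'd suspect the cells first.

- The culture may have lost competence through high passage or reaching confluence during maintenance. Thaw an early vial, grow it in calf serum, and split by 70% confluence.
- A reagent may have changed. Check for a new FBS lot, and remake the cocktail with 0.5 mM IBMX, 1 µM dexamethasone and 1 to 10 µg/mL insulin, making sure the IBMX fully dissolves.
- Induction may have been early. Wait two days after full confluence, induce in 10% FBS for 48 hours, then give insulin alone for two days.

To tell these apart, run current and freshly thawed cells with old and fresh cocktail, adding 2 µM rosiglitazone during induction to spare wells. Rescue by the thaw points to the cells, and rescue by fresh cocktail points to reagents. If only rosiglitazone works, try another serum lot. If nothing does, test for mycoplasma and get new stock.

Keep this plate until day 12 in case it's just slow, feeding gently because the sheet peels easily. For bigger droplets next time, swap arachidonic acid for about 100 µM BSA-bound oleate after induction, and confirm differentiation by Adipoq expression, since oleate also loads undifferentiated cells.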